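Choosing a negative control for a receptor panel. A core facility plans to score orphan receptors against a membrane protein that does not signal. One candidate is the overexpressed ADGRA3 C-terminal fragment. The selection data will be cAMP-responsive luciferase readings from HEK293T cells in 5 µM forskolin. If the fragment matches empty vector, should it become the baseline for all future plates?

The match would not qualify it. Under these conditions, the fragment stimulates the reporter through Gs and inhibits it through Gi/o, leaving almost no net change. Without forskolin it raises the signal in HEK293T cells, so silent receptors scored against it would look inhibitory.

Vet any replacement before adopting it.

1. Titrate its DNA at 0, 5 and 50 µM forskolin for 5 hours, in one assay format.
2. Duplicate the series with 10 ng pertussis toxin S1 plasmid per well of a 96-well plate, to uncouple Gi/o except Gz. Use 30 ng reporter, 0–100 ng candidate and vector to 140 ng.
3. Divide by identically treated vector wells. Verify surface expression and include known Gs and Gi receptors.
4. Read a change of direction, or a rise uncovered by S1, as masked signaling. Confirm it at 5 µM in Gs knockout and parental cells.

Reject the ADGRA3 fragment, and keep empty vector as the baseline until a well-expressed candidate stays flat throughout with working controls.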